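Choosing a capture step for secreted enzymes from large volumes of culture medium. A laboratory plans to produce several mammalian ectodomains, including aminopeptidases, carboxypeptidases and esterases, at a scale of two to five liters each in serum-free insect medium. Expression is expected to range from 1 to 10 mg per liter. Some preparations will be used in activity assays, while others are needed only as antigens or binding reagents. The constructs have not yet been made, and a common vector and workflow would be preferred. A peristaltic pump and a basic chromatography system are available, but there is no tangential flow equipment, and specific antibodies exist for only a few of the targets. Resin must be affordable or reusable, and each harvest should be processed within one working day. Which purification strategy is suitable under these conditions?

Use a secretion vector with a cleavable Twin-Strep tag, and capture on Strep-Tactin XT resin. It gives high purity from dilute medium, is reusable, and avoids the nickel and imidazole that can disturb metallopeptidases. Including a His8 tag provides a second purification option. Place the tags at the end formerly anchored to the membrane, bearing in mind that carboxypeptidases may trim C-terminal tags.

The full ACE2 ectodomain can lose its His tag this way during culture, mimicking poor expression. Other carboxypeptidases may not, so compare anti-tag and protein-specific pilot blots where antibodies exist. For affected targets, or those without antibodies, try an N-terminal tag if activity is needed, or otherwise an active-site mutant (T371W for ACE2).

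Centrifuge the harvest, adjust to pH 7.5 to 8 with Tris, then clarify again and filter, since insect medium precipitates as the pH rises. XT tolerates modest biotin levels, but test 50 mL first and add avidin if binding is poor. Five liters at 15 mL/min loads in under six hours, so use a short, wide bed of about 20 mL. Wash with Tris-buffered saline without EDTA, elute with 50 mM biotin, and regenerate as the supplier directs. Add gel filtration for assay preparations, and dedicate resin to each enzyme where activity carryover matters.

If resin cost dominates, use a chelator-resistant nickel resin such as Ni Sepharose excel. It accepts medium directly and suits antigens and binding reagents, though it usually needs a polishing step. Ordinary Ni-NTA is a poor choice because insect medium strips it, and dialyzing five liters is impractical. Fc fusions on protein A are useful when a dimeric binding reagent is wanted.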